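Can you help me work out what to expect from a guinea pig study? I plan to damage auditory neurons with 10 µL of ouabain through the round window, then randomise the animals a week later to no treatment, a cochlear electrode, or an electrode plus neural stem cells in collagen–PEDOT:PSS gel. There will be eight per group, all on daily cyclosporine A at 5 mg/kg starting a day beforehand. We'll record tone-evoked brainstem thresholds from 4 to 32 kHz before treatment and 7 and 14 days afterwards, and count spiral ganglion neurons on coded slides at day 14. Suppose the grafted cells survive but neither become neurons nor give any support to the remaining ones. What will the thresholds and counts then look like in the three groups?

Spiral ganglion neurons killed by ouabain do not regenerate appreciably. A graft that neither replaces nor supports them offers no route to better counts or hearing. Any continuing degeneration, recovery of sublethally injured cells or effect of cyclosporine should be shared across the randomised groups.

Electrode insertion and gel delivery could add trauma, fibrosis or mechanical damping. Where hearing remains, a rough allowance is an extra 10 to 20 dB, mainly at high frequencies. After a substantial ouabain lesion, however, thresholds are already high, and additional neuron loss over two weeks is likely to be small beside the original loss. The electrode-only group reveals the insertion penalty, although any gel effect remains combined with that of the cells. Such damage would not mimic a benefit.

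Surviving graft cells could also be mistaken for neurons. To inflate the counts materially, many would have to enter Rosenthal's canal and resemble its large ganglion cell bodies, which is unlikely for non-neuronal cells delivered in gel.

All three groups should therefore retain elevated thresholds at days 7 and 14 and have similarly depleted neuron counts at day 14. The stem cell group should resemble the electrode-only group, with neither outperforming untreated animals. Both implanted groups may be somewhat worse at high frequencies and in the basal turn, although threshold differences will be invisible wherever responses are already absent at maximum sound output.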